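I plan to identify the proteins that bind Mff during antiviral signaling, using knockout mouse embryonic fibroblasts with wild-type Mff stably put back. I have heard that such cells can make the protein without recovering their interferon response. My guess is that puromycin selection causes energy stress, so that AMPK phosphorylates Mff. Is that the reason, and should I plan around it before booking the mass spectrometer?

Yes, plan around it. Stable wild-type Mff does fail in at least one such line, because heavy phosphorylation at the AMPK site S146 blocks its antiviral function. What raises the phosphorylation is unknown, so selection stress remains a guess.

Transient wild-type Mff rescues, as does stable S146A. Neither expression nor fragmented mitochondria proves rescue, so transfect 1 µg/mL low-molecular-weight poly(I:C) and measure IFN-β mRNA at 8 h against unstimulated wells. Require induction clearly above the empty-vector knockout, toward wild-type cells, and investigate failures by blotting phospho-Mff and total Mff. For your pull-downs, use transient wild-type Mff and book the instrument once it passes.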